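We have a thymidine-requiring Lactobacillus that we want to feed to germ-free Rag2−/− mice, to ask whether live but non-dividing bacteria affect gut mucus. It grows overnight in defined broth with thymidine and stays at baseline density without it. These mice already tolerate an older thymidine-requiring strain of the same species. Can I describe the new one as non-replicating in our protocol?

Not yet. Your test checks for revertants, but the gut may supply traces of thymidine, and a true auxotroph can multiply if those traces are enough.

Measure how little it needs, with the tolerated strain alongside. Wash both twice, then inoculate duplicate cultures in defined broth with zero thymidine and a twofold series from submicromolar levels to your usual supplement. Run three independent experiments, incubating long enough to catch slow growth. Plot growth against concentration, and record where each strain first exceeds its zero control and where it plateaus.

If the new strain responds at low micromolar levels, or far below the older one, assume it can divide in mice and prefer the more stringent strain.

There is no validated safe cutoff, and this reasoning comes from limited evidence in another organism, so pilot your actual dose for at least four weeks, with wild-type controls and humane endpoints. Follow viable counts throughout, and reculture isolates with and without thymidine. Rising counts of bacteria that still need thymidine point to rescue in the host.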